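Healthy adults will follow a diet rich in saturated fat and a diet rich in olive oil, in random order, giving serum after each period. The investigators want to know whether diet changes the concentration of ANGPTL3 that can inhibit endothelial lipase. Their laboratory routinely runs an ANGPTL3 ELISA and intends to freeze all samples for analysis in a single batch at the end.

**1. What should the investigators measure, and why?**

They should measure trimers with a sandwich that uses one monoclonal for both capture and detection. Bind biotinylated 1G12 to streptavidin Meso Scale Discovery plates, add serum, wash, and detect with ruthenium-labelled 1G12. Capture blocks a monomer's sole epitope, whereas a trimer can still bind the detector. Calibrate with verified trimer, and draw blood after the same fast on both diets. Measure ANGPTL3/8 separately, as its potency against the lipase is similar.

The routine ELISA also counts full-length monomer, the most plentiful form in healthy serum. Trimerisation is required for inhibition in vitro, so this monomer is presumably inactive. Experience with cultured cells gives no warning, since they secrete mostly trimer, and both forms look alike on denaturing blots.

**2. How would they qualify a different clone, or justify keeping their ELISA?**

For a new clone, spike one serum aliquot with wild-type trimer and another with monomeric L124A, then fractionate each by size. Each spike should increase total ANGPTL3 in its own peak, and only wild type should clearly increase the same-antibody signal. Any other outcome means the reagents need fixing.

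For the ELISA, run both assays on unspiked samples from each diet with a common trimer calibrator. The trimer share is fairly steady in healthy serum, but an intervention could shift it. Agreement justifies keeping the ELISA. A much higher ELISA reading means reporting trimers separately, although cleaved fragments may account for some of the excess.

**3. Can they freeze everything until the end?**

They should check first, because the monomer's origin has not been identified. Compare stored serum with plasma from the same draw assayed straight away, and test recovery of added trimer. Matching trimer shares argue against losses in storage, though they do not show that monomer exists in the bloodstream. If the shares match, proceed with frozen serum. If plasma has the greater share, assay fresh plasma at every visit.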